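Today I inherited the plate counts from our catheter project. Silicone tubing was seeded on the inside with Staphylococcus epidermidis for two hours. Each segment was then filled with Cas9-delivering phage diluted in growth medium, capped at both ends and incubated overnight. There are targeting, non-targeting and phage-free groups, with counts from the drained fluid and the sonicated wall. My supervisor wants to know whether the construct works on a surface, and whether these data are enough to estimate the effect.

My first question is whether the cells had a chance to express what the phage delivered. They have to make Cas9 and guide RNA themselves, and killing takes hours. Had this been a thin film of liquid on intact skin, I would expect it to evaporate in 15 minutes or so, probably shutting expression down. I would then want a repeat in hydrogel before believing a negative result.

These segments were filled and capped, though. The bacteria were bathed in medium all night, so there is no drying to correct, and I can analyze the counts as they stand.

I will convert wall counts to log₁₀ CFU per segment, average within groups, and take non-targeting minus targeting, with a confidence interval. Then I will repeat that for wall and fluid combined, so that I do not mistake detachment for death. The phage-free segments will show any effect of the carrier itself. Whether the difference is large or small, I will report it as the construct's effect on recently attached cells in filled tubing.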